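Picture a peptide chain lying backwards in a protein's binding groove. Crystallographers can get this when they tether a peptide to the protein 14-3-3 and let a kinase phosphorylate it. The kinase probably phosphorylates the tether too, which binds instead and passes for the peptide. Any reactive step may find more targets than you intended.

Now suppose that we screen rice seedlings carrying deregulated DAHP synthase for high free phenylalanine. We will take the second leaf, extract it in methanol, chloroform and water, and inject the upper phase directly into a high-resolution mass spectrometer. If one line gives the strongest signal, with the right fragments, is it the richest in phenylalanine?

Again we are trusting an identification made after conditions that can remodel molecules. Our tether is arogenate, and we have two counterparts to the kinase: unbuffered extraction and the spectrometer itself. Both turn arogenate into phenylalanine. Extraction alone inflates readings up to sixfold in arogenate-rich Arabidopsis, so we should suspect that our rice winner merely stores more precursor.

We cannot design that precursor away, so we protect it. Partition with cold 1% 2-amino-2-methyl-1-propanol at pH 10, and resuspend in 80% methanol with 1 mM NaOH. Put a HILIC column before the spectrometer and count only the peak at phenylalanine's retention time. Run a water-partitioned aliquot alongside, looking for higher phenylalanine and lower arogenate, and choose your line from the alkaline results.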